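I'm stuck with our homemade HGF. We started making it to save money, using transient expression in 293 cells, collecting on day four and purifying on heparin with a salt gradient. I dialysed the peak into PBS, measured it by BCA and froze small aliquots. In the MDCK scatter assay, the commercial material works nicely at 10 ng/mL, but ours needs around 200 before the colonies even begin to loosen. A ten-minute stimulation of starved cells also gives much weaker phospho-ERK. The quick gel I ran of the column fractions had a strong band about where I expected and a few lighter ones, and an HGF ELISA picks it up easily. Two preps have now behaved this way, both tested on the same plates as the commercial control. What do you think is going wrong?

Most likely you've made single-chain pro-HGF. It binds MET and registers in ELISAs, but needs proteolytic cleavage to signal, and 293 cultures process it poorly, especially without serum.

Run yours beside carrier-free commercial HGF on a reducing gel. Pro-HGF stays near 90 kDa, while active HGF splits into roughly 60 and 32 to 34 kDa chains.

If it's uncleaved, titrate in HGF activator or matriptase, starting around 1:100 enzyme to HGF at 37 °C. Follow conversion by gel, then repurify on heparin. More cheaply, try incubating the harvest overnight at 37 °C with 5 to 10% FBS before purification.

If it's already cleaved, suspect aggregation or adsorption in PBS, or BCA overestimation. Spin an aliquot, quantify by ELISA, and store future preps in 0.3 to 0.5 M NaCl with 0.1% BSA.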